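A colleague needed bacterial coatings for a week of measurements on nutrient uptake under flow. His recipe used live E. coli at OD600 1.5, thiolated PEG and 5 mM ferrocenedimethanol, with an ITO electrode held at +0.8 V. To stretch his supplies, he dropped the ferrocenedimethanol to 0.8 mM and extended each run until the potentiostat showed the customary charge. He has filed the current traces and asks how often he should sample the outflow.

Remake the coatings at 5 mM before scheduling any sampling, and confirm their thickness and cell content by confocal imaging after rinsing. At 0.8 mM, there may be almost no gel to hold the bacteria, and absent cells would look like poor uptake. The customary charge is no reassurance, because cells probably reduce the oxidized mediator, which then carries current again without having crosslinked anything. Even this light cell loading offers no protection. Below about 2 mM, extending a run mostly adds charge. Time becomes a useful adjustment only once oxidant arrives fast enough to outpace its loss.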